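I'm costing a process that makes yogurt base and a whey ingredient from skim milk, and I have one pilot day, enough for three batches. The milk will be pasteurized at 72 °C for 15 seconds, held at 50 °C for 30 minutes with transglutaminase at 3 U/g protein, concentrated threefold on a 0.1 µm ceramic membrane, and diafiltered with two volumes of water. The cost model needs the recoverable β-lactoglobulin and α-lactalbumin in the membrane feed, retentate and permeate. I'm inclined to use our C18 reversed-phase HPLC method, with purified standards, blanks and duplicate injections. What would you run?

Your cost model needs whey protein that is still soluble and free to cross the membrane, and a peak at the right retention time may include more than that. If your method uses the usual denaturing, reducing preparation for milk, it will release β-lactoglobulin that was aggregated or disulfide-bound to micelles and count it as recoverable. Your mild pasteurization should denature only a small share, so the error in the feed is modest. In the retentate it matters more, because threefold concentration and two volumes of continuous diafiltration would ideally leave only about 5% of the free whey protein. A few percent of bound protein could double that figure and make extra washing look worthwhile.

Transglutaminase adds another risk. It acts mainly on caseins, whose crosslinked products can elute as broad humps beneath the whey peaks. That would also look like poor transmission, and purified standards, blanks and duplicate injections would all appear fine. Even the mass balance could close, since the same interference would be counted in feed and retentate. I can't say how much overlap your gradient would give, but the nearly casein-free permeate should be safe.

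What measurement would disagree with the HPLC if that overlap were present? Spike recovery wouldn't, because an added standard simply sits on top of the interference. Precipitating at pH 4.6 should remove most casein and denatured whey, but some crosslinked material might stay soluble. The enzyme's preference for casein also doesn't guarantee that it spares whey proteins, so real loss and extra peak area could cancel. A gel separates on a different principle, and linked products should run above the whey monomers.

I'd run the three batches as replicates, acidify each sample to pH 4.6 on collection, and quantify both monomers in the supernatants by non-reducing SDS-PAGE. Calibrate the densitometry with your purified standards, correcting for dilution and curd volume. Include milk given the same heating without enzyme, and inject the same samples on the C18 column. If bands fade while peaks hold or grow, the peaks are probably inflated. Cost from the gel values, accepting HPLC figures only for streams where the two agree.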